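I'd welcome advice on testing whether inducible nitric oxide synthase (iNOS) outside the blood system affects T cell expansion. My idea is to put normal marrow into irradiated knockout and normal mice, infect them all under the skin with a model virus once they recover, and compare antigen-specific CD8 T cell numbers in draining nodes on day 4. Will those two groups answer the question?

Your knockouts will be irradiated marrow recipients, and such iNOS-deficient hosts fail to trap lymphocytes in draining nodes. Expect low specific counts, although intact knockouts have roughly twice the normal number. Counts alone cannot distinguish recruitment from division.

Add uninfected animals to both groups, and compare how many times total node cells rise with infection. Also run intact mice of both genotypes to see whether the effects share a direction. Infer expansion if swelling is comparable and they do. If your knockout hosts' nodes swell clearly less, present the host's role as unsettled.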